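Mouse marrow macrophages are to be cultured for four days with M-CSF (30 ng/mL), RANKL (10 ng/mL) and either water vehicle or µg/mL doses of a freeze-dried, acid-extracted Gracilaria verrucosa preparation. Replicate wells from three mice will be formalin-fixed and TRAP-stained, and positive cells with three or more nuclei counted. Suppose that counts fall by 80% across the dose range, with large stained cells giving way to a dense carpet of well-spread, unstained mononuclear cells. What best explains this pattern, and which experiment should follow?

Osteoclast counts can fall because precursors die, fail to differentiate or fail to fuse. Toxicity is a natural first thought with a crude extract, but killing enough precursors to explain an 80% fall should leave sparse wells with rounded cells and debris. These wells hold a dense carpet of well-spread cells, so there are plenty of surviving precursors, close enough together to fuse.

The staining separates the other two possibilities. Cells blocked only at fusion would be mononuclear but TRAP-positive. These are unstained, which places the block earlier, before the osteoclast programme is switched on.

The best explanation is that the preparation inhibits RANKL-driven differentiation, leaving the cells as macrophages. The next experiment should be a RANKL time course with extract or vehicle, measuring c-Fos and NFATc1 by immunoblot over roughly the first 48 hours, and Acp5, Ctsk and Dcstamp by qPCR through day four. Reduced NFATc1 induction would place the block at or upstream of this master regulator, while normal induction would point to its activity or later steps.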